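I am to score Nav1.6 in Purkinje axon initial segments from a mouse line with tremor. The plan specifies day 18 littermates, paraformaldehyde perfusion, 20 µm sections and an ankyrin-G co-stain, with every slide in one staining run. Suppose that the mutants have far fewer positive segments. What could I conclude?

Batch variation would not explain it, since there is only one run. But I would be judging abundance by access to one site in crosslinked material, and a covered site looks just like a missing molecule. I remember that the immune receptor Siglec-1 hides from one antibody by binding sugars on its own cell. Stripping the sugars brightens the stain as though more receptor had appeared.

My fixative probably hides channel epitopes, and perhaps more in one genotype. With a weak antibody, occupied segments would drop below threshold, and I would blame the tremor on lost channels.

So I could call the deficit only unconfirmed. Even "reduced levels" goes too far, because glyoxal and a better antibody can erase such a gap, leaving nearly all segments positive in both genotypes.

I would restain using new animals, perfused and postfixed overnight with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and an antibody piloted on controls. Ankyrin-G clutters the granule layer, so I would find each segment by its surrounding Kv1.2-positive pinceau, first making sure that mutants have these too.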